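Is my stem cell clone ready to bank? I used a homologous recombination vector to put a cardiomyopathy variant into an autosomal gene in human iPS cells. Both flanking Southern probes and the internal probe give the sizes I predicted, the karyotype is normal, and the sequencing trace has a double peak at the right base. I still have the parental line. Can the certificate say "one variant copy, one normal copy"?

You need a copy count first. Targeting can duplicate a stretch longer than your Southern fragments, leaving a normal copy next to the variant. That copy gives the same bands and base as the untouched homologue, and the duplication can be far too small for a karyotype to show. Sequencing peak heights are too imprecise to expose it.

Since you cannot breed away the other chromosome, run digital PCR on the clone and its parent. Use an amplicon near the variant that amplifies both versions equally, plus a stable reference on another chromosome. Divide the clone's target/reference ratio by the parent's and multiply by two.

Two copies support replacement, and allele-specific probes should then show equal amounts of normal and variant DNA. Three copies, with twice as much normal as variant, point to a retained normal copy. In that case, choose another clone or map this one by genome sequencing before using it.

I can't give you a reliable frequency for this, so test each clone. Meanwhile, write "variant present, fragments consistent with correct targeting".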